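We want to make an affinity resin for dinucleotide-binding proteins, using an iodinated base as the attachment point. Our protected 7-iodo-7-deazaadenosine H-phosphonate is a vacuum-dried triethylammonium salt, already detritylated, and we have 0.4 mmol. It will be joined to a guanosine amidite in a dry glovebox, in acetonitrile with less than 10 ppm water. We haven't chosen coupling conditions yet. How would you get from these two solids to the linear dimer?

Moisture is the first worry with any amidite, but your dried salt, dry solvent and glovebox cover that. I would look instead at your starting point, which lets you bypass part of the customary procedure. We name steps after one thing that they accomplish, and tend to discover the other things only after deleting them.

The step called detritylation also prepares this H-phosphonate to dissolve. If you go directly to acetonitrile and an activator, expect leftover solid and poor coupling, which neither additional pyridinium trifluoroacetate nor ethylthiotetrazole puts right. You might then abandon a usable attachment point in the belief that the iodinated nucleoside won't couple.

Use the acid and pyridine treatment as though the DMT were still there. The material then dissolves better and couples without a separate activator. The evidence is qualitative, and formation of the H-phosphonic acid is only a proposed explanation.

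Having confirmed that your protecting groups tolerate acid, dissolve the salt in 4.8 mL of dichloromethane outside the box. Add 72 µL of water and 4.8 mL of 6% dichloroacetic acid in dichloromethane, stir for 10 minutes, and add 0.58 mL of pyridine. Evaporate, co-evaporate three times with anhydrous acetonitrile, and take the residue into the box unwashed. When it has dissolved in 1 mL of acetonitrile, add 0.52 mmol of amidite in another 3 mL. Allow 10 minutes, then oxidize with 1.2 mmol of tert-butyl hydroperoxide for half an hour.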